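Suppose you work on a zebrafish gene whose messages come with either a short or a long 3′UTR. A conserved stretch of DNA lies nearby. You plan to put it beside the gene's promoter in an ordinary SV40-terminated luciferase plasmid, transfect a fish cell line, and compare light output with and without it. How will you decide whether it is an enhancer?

Build the same pair again, replacing the SV40 polyadenylation site entirely with the gene's proximal one. In human MCF7 cells, with PTEN or NUDT21 promoters, enhancers can lift output at a weak proximal site while SV40 output stays level or falls. In fish, that's something to check for. Divide the proximal pair's normalized fold change by the SV40 pair's. A ratio clearly above one exposes a hidden effect. Then perturb the genomic element and measure isoforms, both at rest and after activation. Run both tests before you write "inactive."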